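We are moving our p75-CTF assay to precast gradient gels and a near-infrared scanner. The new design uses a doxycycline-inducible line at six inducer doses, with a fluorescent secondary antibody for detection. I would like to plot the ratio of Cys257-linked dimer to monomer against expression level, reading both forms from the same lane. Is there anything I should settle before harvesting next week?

Settle the loading buffer, and use 1% β-mercaptoethanol at every dose, with matched heating and incubation times. Without reductant, p75-CTF may smear, probably because it aggregates, and no scanner can recover monomer that never reaches its band. Your ratios could then read too high. At 1%, the smear should clear while the transmembrane disulfide survives, whereas conventional 5% buffer puts the dimer at risk. Evidence for that exact concentration is thin, so compare 0%, 1% and 5% on one induced lysate, spacing the lanes apart, and confirm that both bands resolve.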